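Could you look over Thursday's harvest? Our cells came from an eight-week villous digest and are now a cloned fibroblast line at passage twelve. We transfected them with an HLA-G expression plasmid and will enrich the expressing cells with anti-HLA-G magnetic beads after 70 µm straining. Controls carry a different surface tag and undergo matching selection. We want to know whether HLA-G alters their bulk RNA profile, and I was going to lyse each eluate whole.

Go ahead and lyse them whole. HLA-G eluates need sorting by size when they come from freshly digested villi, because multinucleated syncytiotrophoblast fragments can be captured alongside the wanted cells. Those fragments do not divide and would not persist through cloning and twelve passages of fibroblasts.

Keep both eluates cold, and confirm viability and enrichment on aliquots. Spin at 300 × g for 5 minutes at 4°C, rinse in cold PBS, pellet again and lyse promptly. Handle the controls in parallel, and use independent transfections as your replicates.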